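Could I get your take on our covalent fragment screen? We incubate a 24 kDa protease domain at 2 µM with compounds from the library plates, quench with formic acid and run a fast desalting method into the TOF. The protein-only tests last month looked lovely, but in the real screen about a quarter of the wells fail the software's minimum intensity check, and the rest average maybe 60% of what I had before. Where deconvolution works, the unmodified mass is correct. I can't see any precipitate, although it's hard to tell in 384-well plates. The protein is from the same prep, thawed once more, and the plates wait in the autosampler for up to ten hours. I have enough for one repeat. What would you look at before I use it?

My best bet is ion suppression from compounds and DMSO surviving the fast desalt, since your protein-only tests had neither. First, plot your existing intensities against injection order and plate position, and open a few failed raw spectra.

1. Suppression gives scattered failures with strong low-mass ions, and weak signal from the first injection. Lengthen the wash to waste and use a short gradient to separate compounds from protein. If the envelope has shifted, adjust the deconvolution range.
2. Adsorption or aggregation while waiting gives a decline within each plate. Use sealed, low-binding polypropylene plates at 4 to 8 °C, and stagger preparation so they wait under two hours.
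3. Source or cartridge fouling gives a decline that persists with fresh protein. Clean the cone and replace the cartridge.
4. Self-digestion or thaw damage would weaken DMSO-only controls too. Look for clipped species, spin the stock and recheck its concentration.

Before the repeat, spend a few wells comparing protein alone, protein with DMSO, and protein with three failed compounds, injected immediately and after ten hours. Add those compounds after the acid in parallel wells. If signal recovers, they were precipitating or multiply labelling the protein during incubation, so lower their concentration.

If nothing stands out, use the longer wash, shorter queue and a larger injection, with DMSO controls throughout.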